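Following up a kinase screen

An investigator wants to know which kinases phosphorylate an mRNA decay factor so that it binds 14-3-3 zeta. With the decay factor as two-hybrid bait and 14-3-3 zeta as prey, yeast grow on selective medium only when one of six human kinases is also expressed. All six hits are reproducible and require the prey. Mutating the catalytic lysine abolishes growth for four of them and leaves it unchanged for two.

The customary move is to discard the two kinases that work without catalysis. Its flaw is that one enzyme may both link the partners physically and phosphorylate the bait. Once the link suffices for growth, the plate cannot reveal the second contribution. These two hits should be entered as "activity not required in yeast; phosphorylation undetermined".

All six are therefore classified in mammalian cells. The decay factor is co-expressed with active kinase, dead kinase or empty vector, and comparable expression is verified. Two ratios are then obtained. Phosphorylation is the phosphoprotein stain signal of immunoprecipitated bait divided by its total protein signal. Binding is the bait recovered on immobilized 14-3-3 zeta divided by input. A kinase advances to functional testing if its active form raises both ratios above both controls by more than replicates vary.

Co-immunoprecipitation of kinase with prey can support a physical link, but is never grounds for rejection. How often linking hides catalysis is unknown, as the evidence is sparse. Comparing each hit's yeast and mammalian results shows whether they disagree for the pair under study.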